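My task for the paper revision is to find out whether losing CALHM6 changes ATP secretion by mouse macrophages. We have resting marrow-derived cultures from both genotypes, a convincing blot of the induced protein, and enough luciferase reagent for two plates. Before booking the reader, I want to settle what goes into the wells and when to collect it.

That blot cannot justify a quick EDTA pulse. Unlike CALHM1, plentiful CALHM6 gives no measurable ATP response to calcium withdrawal, likely because it has yet to reach the surface. I need slow accumulation during activation: three hours at 37°C in unchanged, normal-calcium medium with LPS at 100 ng/ml and poly(I:C) at 50 µg/ml. ARL 67156 stays at 1 mM throughout to preserve ATP, including in unstimulated controls. The wild-type rise minus the knockout rise gives my answer. Since the evidence is slim, my first plate will check timing.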